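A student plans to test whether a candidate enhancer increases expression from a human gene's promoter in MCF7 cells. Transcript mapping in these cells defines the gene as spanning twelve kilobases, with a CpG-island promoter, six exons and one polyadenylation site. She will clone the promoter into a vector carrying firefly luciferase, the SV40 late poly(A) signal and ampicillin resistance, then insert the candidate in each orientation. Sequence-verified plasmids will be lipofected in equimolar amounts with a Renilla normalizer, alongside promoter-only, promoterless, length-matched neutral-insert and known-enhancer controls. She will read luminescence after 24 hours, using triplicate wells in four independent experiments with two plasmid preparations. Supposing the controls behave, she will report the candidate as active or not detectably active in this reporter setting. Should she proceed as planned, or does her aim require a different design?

Firefly light reports how much active luciferase has accumulated, so I am looking for ways the candidate could change that amount without acting on the promoter. Better DNA delivery is one, but equimolar transfection, Renilla normalization and two plasmid preparations address it. Altered plasmid size or spacing is another, and the length-matched neutral insert shows what inert DNA would do in the same place.

Transcription can also begin in the vector backbone. The promoterless control measures that background, and the promoter-only construct gives the baseline the candidate must exceed. Could the candidate start transcripts itself? Enhancers often do, but these tend to be short and unstable, and any arriving from upstream would have to carry the GC-rich promoter as a long leader, which usually translates poorly. A similar increase in both orientations would make this explanation less attractive, though not impossible, and her claim is only about activity in this reporter.

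Next I wonder whether a real effect could be hidden. A CpG-island promoter may already be strong, leaving less room for stimulation, but the known enhancer tests whether it can respond in these cells at 24 hours. Competition with the Renilla plasmid could distort ratios, although that would show in the raw readings she already collects. Missing chromatin context or hormonal stimulation could leave a true enhancer quiet, which her wording of not detectably active allows for.

Does the gene itself demand something different? Its transcript was mapped in MCF7, so she has good grounds for choosing this promoter. Its length, exons and native polyadenylation site do not enter the construct, and the SV40 signal gives every reporter the same ending. Nothing in her question depends on reproducing the gene's own RNA processing.

I am fairly confident she should proceed as planned. The remaining risk is mainly that plasmid behavior differs from behavior at the native locus, and her proposed conclusion already stays within what the assay can support.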